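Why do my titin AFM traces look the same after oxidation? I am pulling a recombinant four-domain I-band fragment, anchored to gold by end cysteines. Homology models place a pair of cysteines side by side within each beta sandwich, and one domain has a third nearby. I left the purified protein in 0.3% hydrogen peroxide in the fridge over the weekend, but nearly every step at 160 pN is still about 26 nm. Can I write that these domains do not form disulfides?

That conclusion would mistake a slow reaction for an impossible bond. Buried pairs often remain reduced after days in peroxide, probably because it penetrates the fold poorly.

Try again with copper. In buffer free of reductant and EDTA, combine 1 mM CuCl₂ with your 0.3% peroxide overnight. Set up tubes at both 4 °C and room temperature, as stubborn domains may need warming. Next, restore your gold-binding thiols with 20 mM TCEP for 30–60 minutes on ice, which deeply buried bonds will withstand. Clean up on a sizing column in 10 mM HEPES, pH 7.2, 150 mM NaCl and 1 mM EDTA.

Predict each pairing's step from about 0.4 nm of lost contour length per enclosed residue, adjusted for force. Then score the share of unfolding steps that are short, alongside an untreated control. Exclude delayed rearrangement steps around 4 or 17 nm, and hold the force until the reduced domains open too.

Experience with this recipe is limited, and it can damage protein, so look for aggregation and unexpected mass changes.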